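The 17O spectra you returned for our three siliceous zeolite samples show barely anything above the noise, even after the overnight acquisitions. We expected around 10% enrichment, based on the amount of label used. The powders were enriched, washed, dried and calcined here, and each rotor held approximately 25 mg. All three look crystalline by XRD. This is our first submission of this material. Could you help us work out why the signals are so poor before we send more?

The likeliest explanation is that calcination removed the label. Hot zeolite exchanges oxygen with moisture in the air and water from burning template, which XRD would not reveal. At 10% enrichment, 25 mg should give a clear signal overnight.

These are the possibilities, in order:

1. The label was lost during work-up. Washing can add to the loss, since even siliceous zeolites exchange oxygen with water over hours to days at room temperature, though that alone is unlikely to erase the signal. Calcine first and enrich afterwards, then skip the wash or keep it brief, dry under vacuum at room temperature and store dry. If calcination must come last, use a thin bed in fast-flowing dry gas and expect some loss.

2. The label never went in. The amount used only sets a ceiling, and exchange can level off well below it. Recalculate including all oxygen from silica, water and template solution. If uptake is poor, try calcined powder in a sealed vessel with labelled water at 150 to 200 °C for a few days, then recheck the XRD.

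3. Our acquisition saturated the signal. Framework oxygen can relax slowly in these materials, so we should try a much longer recycle delay and check our settings against a labelled silica.

The quickest test is to send about 25 mg of enriched but uncalcined powder, if you kept any. A strong signal implicates calcination, while a weak one points to uptake or washing, provided our checks pass. If none remains, split one small trial batch before washing and calcining. Please include your enrichment, washing and furnace conditions, and hold the other samples for now.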